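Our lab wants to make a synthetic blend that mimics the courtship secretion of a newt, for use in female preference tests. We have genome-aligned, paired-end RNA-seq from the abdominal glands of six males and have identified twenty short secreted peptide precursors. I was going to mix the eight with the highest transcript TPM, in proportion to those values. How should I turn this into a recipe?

Recalculate the abundances first. A peptide gene's reads can lie mostly in a long 3′ untranslated region, so transcript TPM could make a trace component your main ingredient. For each precursor, divide the bases aligned within its coding sequence by that sequence's length, counting overlapping mates once. Scale these depths to total one million across all coding genes, then average across males. Choose eight, inspecting their coverage to confirm reads over each mature peptide. Use their relative values as provisional molar proportions, and check by mass spectrometry, because RNA only approximates secretion.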